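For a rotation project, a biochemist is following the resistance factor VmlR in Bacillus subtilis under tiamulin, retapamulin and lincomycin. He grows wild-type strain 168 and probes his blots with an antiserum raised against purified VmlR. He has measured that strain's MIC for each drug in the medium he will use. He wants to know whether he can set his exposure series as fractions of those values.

Relative exposure equals dose divided by the MIC of the cells being treated. When a tag lowers that MIC by some factor, parent-based doses become harsher by the same factor, which can differ between analogues. That is why tagged reporters need comparing with parent and knockout on every drug.

Here the antiserum detects unmodified protein, and the MICs belong to the very strain being blotted. Intended and actual fractions therefore coincide. He can proceed with dose = chosen fraction × that drug's measured MIC, recording growth alongside the blots as usual.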